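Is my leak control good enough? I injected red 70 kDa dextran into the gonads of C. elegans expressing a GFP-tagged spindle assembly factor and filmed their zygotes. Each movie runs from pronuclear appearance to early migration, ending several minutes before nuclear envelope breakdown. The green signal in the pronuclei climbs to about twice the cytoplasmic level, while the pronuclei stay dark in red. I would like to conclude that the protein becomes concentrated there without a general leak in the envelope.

Yes, dextran is a suitable control for this. It becomes a poor reference in worm embryos after the envelope breaks down, when it accumulates in the spindle region. Dividing a protein's signal by it at that stage can hide real enrichment, and polyethylene glycol is the better tracer to start with. Your movies end before breakdown, and you are using dextran for its standard job of reporting whether the permeability barrier holds.

Go ahead with the usual analysis. Subtract background from both channels, draw a region well inside each pronucleus, and draw another in nearby cytoplasm. For every frame, divide mean nuclear intensity by mean cytoplasmic intensity, separately for green and red. Plot the two curves together and summarize across embryos. Expect a little red signal inside the nucleus from out-of-focus light.

A red ratio that stays low while the green ratio rises above one supports nuclear accumulation behind an envelope that still excludes large passive molecules. It does not tell you whether import or retention is responsible, but you have no reason to change tracers.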